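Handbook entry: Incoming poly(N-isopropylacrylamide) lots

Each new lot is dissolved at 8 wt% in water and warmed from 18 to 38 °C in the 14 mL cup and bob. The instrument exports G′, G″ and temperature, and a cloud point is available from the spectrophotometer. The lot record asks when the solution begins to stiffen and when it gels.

1. Qualify the fixture at 0.2, 0.5, 1 and 2 °C/min, using 5 rad/s. This step is the priority, because a single fast run can place the transition too low, perhaps through the sensor heating behind the sample.

2. Load an unused aliquot for every run, because polymer associations break up slowly.

3. Plot the G′ upturn temperature against rate and accept only the slow plateau. Agreement there shows that speed has stopped affecting the answer.

4. Compare the display with a thermocouple in the solution. Reports from other groups are inconsistent, and sensor placement can reverse the error. Do not borrow a correction from the spectrophotometer, whose trend may run the opposite way.

5. Verify the upturn between 1 and 30 rad/s to exclude a frequency effect. Record it as "pre-gel onset," because stiffening can begin before either gelation or cloudiness.

6. Record gelation at the temperature where isothermal sweeps give the same tan δ at all frequencies. Simply taking G′ = G″ can be wrong by a few degrees.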